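Read hastily, "engineered to recognize a new chemical" sounds like "blind to the old one." But a redesigned plant hormone receptor can still respond weakly to its original hormone, probably because its pocket retains some affinity. At high doses, a treatment intended for the natural receptor trips both.

"Uninduced" invites a similar misreading. Plant cells carrying an inducible gene for making auxin can express enough without inducer to boost their growth. Take them as your baseline, and a helpful gene looks useless or harmful. Both labels promise an inactivity that the cells don't deliver.

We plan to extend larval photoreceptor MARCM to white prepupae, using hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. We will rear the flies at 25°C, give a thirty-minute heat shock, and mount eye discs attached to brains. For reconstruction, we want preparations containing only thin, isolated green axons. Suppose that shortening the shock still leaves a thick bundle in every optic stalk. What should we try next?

Adjusting the shock assumes that all the signal answers to our switch. Activity that persists in the off state won't go away as we turn induction down. Gal80 is our counterpart to the redesigned pocket and the uninduced promoter, so the bundle may be something it never silenced. We could keep shortening the shock until we had no clones, rejecting good preparations all the way. Lowering the dose helps with the receptor, but would be useless against this.

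In third-instar larvae, Bolwig's nerve, the larval optic nerve, expresses GFP despite Tub-Gal80, giving one bundle through the stalk even without clones. The reason is unknown, and in prepupae it is a suspicion to test. So next, dissect unshocked prepupae of the full genotype. Look for a bundle that crosses the disc, has no cell bodies there, and continues into the brain. If you find it, keep preparations containing it, exclude it from reconstruction, and follow only axons arising from green disc cells.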